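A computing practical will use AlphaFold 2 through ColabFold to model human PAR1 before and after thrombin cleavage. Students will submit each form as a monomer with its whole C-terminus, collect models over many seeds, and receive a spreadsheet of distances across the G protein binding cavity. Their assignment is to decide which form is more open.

**1. What could the spreadsheet conceal?**

It does not show what is in the cavity. AlphaFold 3 frequently folds the disordered tail of partner-free human PAR1 into that space. It is unsettled whether AlphaFold 2 shares the habit, but if so, students could read an occupied cavity as open and empty.

**2. What should they do before comparing forms?**

They should view about 25 models of each and count inserted tails. Finding none, they keep the sequence and look again in the final set. Finding some, they first try repeating the seeds with the input ending at residue 390, after the short cytoplasmic helix 8. That helix should remain folded, and a nearby cut should give similar results. Editing finished coordinates is no substitute, because the helices stay put.

**3. If tails insert, which models belong in the answer?**

Students should compare width distributions with and without the tail, including the narrow fraction. Agreement that holds at 100 models per form permits either input. If either form shifts, they report the change and use identically shortened inputs for both.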